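Does "not found" mean "not there"?

In functional MRI, EEG equipment worn in the scanner can darken part of the image, probably through its cables. Software that keeps only bright voxels then drops real cortex, and a region that was never tested appears inactive.

In proteomics, a brief, hot digestion can leave many peptides with several uncut sites. A database search permitting just two never considers those sequences, however abundant they are. In each field, a cutoff suited to ordinary cases hides a whole class.

**Exercise**

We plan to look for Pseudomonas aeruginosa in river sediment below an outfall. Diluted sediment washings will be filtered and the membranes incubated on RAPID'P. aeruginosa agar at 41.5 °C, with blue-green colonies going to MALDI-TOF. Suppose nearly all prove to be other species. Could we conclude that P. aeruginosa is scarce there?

**Solution**

No. Colour controls access to identification, as brightness and cleavage limits control access to analysis. True colonies of another shade would go uncounted, making the sediment seem cleaner than it is.

In treated effluent, most P. aeruginosa colonies on this agar carry some brown, while purely blue or green ones are usually something else. Sediment may behave similarly, so identify every colony on several membranes, whatever its colour, from non-selective subcultures.

In parallel, restreak the blue, green, brown and mixed colonies directly on the selective agar. With effluent, about a quarter fail, yet almost all true ones regrow. Adopt this inexpensive confirmation for sediment if it sharply lowers the false share while losing hardly any P. aeruginosa.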